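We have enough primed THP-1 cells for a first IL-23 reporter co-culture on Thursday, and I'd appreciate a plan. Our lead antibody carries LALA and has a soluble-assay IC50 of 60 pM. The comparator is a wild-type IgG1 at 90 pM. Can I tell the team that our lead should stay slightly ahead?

Tell them the order will probably reverse. Expect the comparator near 90 pM and your lead near 600 pM, plausibly 300-1,200 pM. Ongoing secretion beside reporters seems to make neutralization harder, and only the comparator can compensate by anchoring to CD64.

Obtain premixed conditioned-medium baselines for both, then prepare twelve threefold concentrations from 120 nM. Verify CD64 after overnight priming with 10 ng/mL IFNγ. In a 96-well plate, combine 250,000 producers and 20,000 reporters per well, adding antibody with 8 µg/mL R848. Measure at the peak of an antibody-free time course, roughly 16 hours. Require both plateaus in your four-parameter fits, pool repeats as log IC50s, and present each shift from baseline with the between-antibody ratio.

Before blaming your lead's binding site, swap the Fcs both ways, which should change potency only in co-culture. Check cytokine transcripts too, and see whether blocking CD64 weakens the comparator. These are planning figures from slim evidence. Human IgG may reduce the difference, and its clinical relevance is unknown.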